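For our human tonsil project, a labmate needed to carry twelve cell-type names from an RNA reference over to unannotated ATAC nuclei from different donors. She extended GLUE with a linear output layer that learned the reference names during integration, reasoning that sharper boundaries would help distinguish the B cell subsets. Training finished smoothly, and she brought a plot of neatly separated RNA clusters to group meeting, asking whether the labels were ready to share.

They should be regenerated first. Adding an RNA-label classifier seldom helps transfer, and with GLUE it tends to cost accuracy even on shared cell types. Neat RNA clusters cannot show where the ATAC nuclei belong. She should integrate without labels, then let each nucleus's 30 nearest RNA neighbors vote on its identity. Supervision helps certain methods, but hers earns a place only if it improves mean per-type recall on independently annotated ATAC nuclei from held-out donors, beyond the differences between seeds. Until then, she should share the unsupervised version.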